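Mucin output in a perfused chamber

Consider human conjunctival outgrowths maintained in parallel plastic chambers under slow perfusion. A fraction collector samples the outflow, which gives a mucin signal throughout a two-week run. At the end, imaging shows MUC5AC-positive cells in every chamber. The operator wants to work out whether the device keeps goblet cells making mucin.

The usual approach equates mucin in the outflow with production, but an emptying reservoir also gives an outflow. Let S be the cellular store, P the synthesis rate, R the release rate and D the degradation rate. Then dS/dt = P − R − D, so P = dS/dt + R + D.

Staining shows that S is positive, and the outflow shows that R is positive. Both are compatible with P = 0 while S shrinks. Because D is unknown, we also need evidence closer to synthesis.

1. Establish the starting point. Freeze RNA and protein from each donor's dispase-isolated epithelium, then harvest sister chambers on days 7 and 14, leaving out explants.
2. Synthesis requires transcript, making MUC5AC RT-qPCR the decisive check. Define ΔCq as target Cq minus the mean Cq of several stable reference genes. If each cycle doubles the product, retained expression equals 2^−(ΔCq chamber − ΔCq day 0). Believe an absence only when the references and day-0 target amplify.
3. Antibodies can recognize remnants, so separate reduced lysates on 3–8% Tris-acetate gels and blot for MUC5AC. Quantify signal near and above 500 kDa per microgram, disregarding smaller bands.
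4. Estimate S from lysate and R from outflow concentration times flow rate, using a UEA-1 lectin assay and equal collection periods. Divide each by cell protein. Their ratio is insufficient because both can fall together, and UEA-1 is not MUC5AC-specific.
5. For supporting evidence, count round and elongated positive cells separately and stain for CK13 and MUC1. Elongated cells bearing these may be losing goblet identity.

A passing device therefore keeps transcript quantifiable, full-size protein clear, and both of these, storage and release steady between harvests. Day 0 exposes earlier losses. Evidence is sparse and cutoffs are unvalidated, so set limits using replicate chambers and pilot donors. These bulk measurements cannot distinguish goblet cell shutdown from overgrowth by neighbors.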